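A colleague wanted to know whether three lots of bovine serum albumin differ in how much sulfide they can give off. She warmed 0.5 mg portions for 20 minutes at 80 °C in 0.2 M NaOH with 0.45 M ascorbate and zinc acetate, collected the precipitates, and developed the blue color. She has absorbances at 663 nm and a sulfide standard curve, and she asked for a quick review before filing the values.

These values are probably too low, and the digestion should be repeated without ascorbate. Hot alkali frees sulfide from protein unaided, and under her conditions ascorbate sharply suppresses the yield, for reasons that remain unknown. A good standard curve offers no reassurance, because sulfide standards never test release from protein. Twenty minutes may also be too short.

For the repeat, she should mix 0.5 mg protein in 50 µL with 100 µL of 0.4 M trisodium phosphate, 50 µL of 0.5 M SDS and 15 µL of 10% zinc acetate. Phosphate yields about as much as NaOH, with less scatter. She was right to add zinc first, since most of the signal is otherwise lost. The capped tubes should shake at 95 °C for 45 minutes before she washes the pellets and develops the color, alongside identically processed blanks and standards.

Albumin should give roughly 270 µmol/g. She should file the results as alkali-labile sulfur, since ordinary disulfides contribute and the values do not establish polysulfide content.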